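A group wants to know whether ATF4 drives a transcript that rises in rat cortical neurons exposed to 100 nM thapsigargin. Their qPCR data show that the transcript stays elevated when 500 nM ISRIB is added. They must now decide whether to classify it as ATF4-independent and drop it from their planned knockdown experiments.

**1. Should they drop it?**

No. Here ISRIB can partly restore neuronal translation while sparing most ATF4, despite suppressing ATF4 in HEK293 and adjacent non-neuronal cells. A true target could remain elevated.

**2. What should they check first?**

They should measure nuclear ATF4 and homopropargylglycine incorporation in MAP2-positive cells. ATF4 alone can miss drug activity, and this pattern needs local confirmation because reports are few and disagree.

**3. What would test dependence better?**

PERK inhibition, unlike ISRIB, strongly lowers neuronal ATF4. They should try 2 µM GSK2606414, then establish dependence by ATF4 knockdown.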